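A virologist would ordinarily take equal infectious doses to mean a fair comparison. Yet a stock grown through successive cultures can perform worse in airway cells than the same strain prepared another way. Defective particles, which interfere with growth but escape the dose measurement, are probably responsible.

A diagnostic laboratory likewise trusts any oxidase test that reads its control bacteria correctly. But Stenotrophomonas maltophilia can be positive with one commercial product and negative with another, for unknown reasons, and identification software may then name the wrong species.

No common mechanism is implied. In each case, something peculiar to a preparation is recorded as a trait of the organism.

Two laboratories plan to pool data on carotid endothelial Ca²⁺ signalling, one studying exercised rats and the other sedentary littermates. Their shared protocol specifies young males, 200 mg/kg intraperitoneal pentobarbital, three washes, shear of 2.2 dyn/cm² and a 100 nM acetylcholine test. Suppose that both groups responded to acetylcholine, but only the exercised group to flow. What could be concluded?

The matched drug dose corresponds to the matched infectious dose, and leaves each laboratory free to buy a different formulation. Acetylcholine resembles the control bacteria, being a test that can succeed with either product. Exercise could thus be credited with a difference created by the two pharmacies.

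Pentobarbital products can produce exactly this pattern. Pentoject almost abolishes flow-evoked signalling, washing notwithstanding, while Euthatal leaves it intact, possibly owing to their excipients. Applied acetylcholine still works, probably because it bypasses the endothelium's own acetylcholine release.

Nothing could therefore be concluded about exercise. Both laboratories should study both groups, using rising CO₂ at the approved fill rate and confirming death by femoral exsanguination. A site that must use pentobarbital should record its manufacturer, batch and excipients, and first establish in a few rats whether that exact product gives the same percentage of flow-responsive cells as CO₂.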